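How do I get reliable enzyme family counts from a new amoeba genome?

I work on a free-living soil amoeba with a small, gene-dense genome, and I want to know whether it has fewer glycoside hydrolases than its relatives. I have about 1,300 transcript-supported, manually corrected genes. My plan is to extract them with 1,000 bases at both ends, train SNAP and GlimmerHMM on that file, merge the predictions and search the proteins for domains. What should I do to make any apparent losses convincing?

Choose the training flank length separately for each gene finder before you count anything. A missed exon can remove a domain and look like a loss.

One export seems sufficient because the genes are identical at any length. However, the flanks teach the programs what intergenic DNA looks like. With a training set as large as yours, SNAP can lose as much as ten or so points of exon sensitivity and specificity with long flanks. GlimmerHMM may hold steady or gain a little.

1. Lock away the curated genes on one chromosome as your final test. Split the others into training and tuning groups.
2. Extract the training group three times, with 250, 500 and 1,000 bases at each end. Update the exon offsets and make sure the gene lists remain identical.
3. Fit both finders to each version, leaving finer settings alone, and predict along the full chromosomes that hold the tuning genes.
4. Evaluate from start to stop codon of each tuning gene, since other predictions could be genuine. An exon passes only if both boundaries are exact. Sensitivity is passing exons over reference exons, and specificity is passing exons over predicted exons.
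5. Pick each finder's length at the level you need. Exon scores are a sensible guide for domain detection. If you need complete proteins, examine whole-gene scores too, as the two can behave differently.
6. Maintain two exports unless one suits both programs. If your pipeline demands a single file, accommodate the program whose accuracy changes most with length.
7. Resample the training genes to see that the winners hold, then evaluate the locked chromosome once. Redo the comparison if you curate more genes.

If this is impossible, 250 bases is a reasonable start for SNAP in a compact genome, although that advice rests on narrow evidence and your amoeba may differ.

Now merge the predictions and count domains. Check each apparent loss by searching the relatives' proteins directly against your assembly.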